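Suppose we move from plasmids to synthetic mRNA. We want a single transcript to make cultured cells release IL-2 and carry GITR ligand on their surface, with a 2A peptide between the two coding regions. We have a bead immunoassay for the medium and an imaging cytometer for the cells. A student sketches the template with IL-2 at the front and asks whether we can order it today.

I would swap them first. GITR ligand is type II, with its C-terminus outside, so you naturally want it last, clear of the 2A leftovers. But behind a secreted protein, such a ligand can lose nearly all surface expression, and your beads would never tell you. Delivering RNA leaves that reading frame unchanged. So lead with the ligand, accept the tail, and follow with IL-2 carrying its own signal peptide. We know this only from 4-1BBL and IL-12, so order both templates, image stained, unpermeabilized cells, and assay the medium too.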